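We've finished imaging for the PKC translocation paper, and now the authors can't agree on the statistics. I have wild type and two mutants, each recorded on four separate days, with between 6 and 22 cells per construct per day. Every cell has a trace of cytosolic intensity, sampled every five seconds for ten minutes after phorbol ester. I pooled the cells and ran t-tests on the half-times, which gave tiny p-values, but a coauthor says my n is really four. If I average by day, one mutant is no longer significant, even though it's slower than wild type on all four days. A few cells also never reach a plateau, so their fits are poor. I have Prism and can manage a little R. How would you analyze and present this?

I'd treat n as four, but keep the days matched. Cells from one day aren't independent, so pooling exaggerates significance, while an unpaired test on daily means discards the consistency you've noticed.

Log-transform the half-times and average them per construct per day. In Prism, enter days as rows and run repeated-measures one-way ANOVA with Dunnett's comparisons against wild type. Report the back-transformed differences as fold changes with 95% confidence intervals. Alternatively, lmerTest in R accounts for unequal cell numbers with lmer(log(thalf) ~ construct + (1|day) + (1|day:construct)), and should give a similar answer. Agree on one beforehand. If the mutant still misses significance, report its interval and say it was slower in all four experiments.

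Don't drop the cells that never plateau, since they may be the slowest. If their half-times can't be estimated, use daily medians instead, provided you can confidently rank those cells as slow. Otherwise, use a fit-free measure for every cell, such as area under the baseline-normalized curve, which reflects both speed and extent. State how many failed to plateau per construct.

For the figure, show average time courses beside a SuperPlot, with individual cells as faint dots colored by day and the daily summaries as large symbols joined across constructs. Give both cell and experiment numbers in the legend.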